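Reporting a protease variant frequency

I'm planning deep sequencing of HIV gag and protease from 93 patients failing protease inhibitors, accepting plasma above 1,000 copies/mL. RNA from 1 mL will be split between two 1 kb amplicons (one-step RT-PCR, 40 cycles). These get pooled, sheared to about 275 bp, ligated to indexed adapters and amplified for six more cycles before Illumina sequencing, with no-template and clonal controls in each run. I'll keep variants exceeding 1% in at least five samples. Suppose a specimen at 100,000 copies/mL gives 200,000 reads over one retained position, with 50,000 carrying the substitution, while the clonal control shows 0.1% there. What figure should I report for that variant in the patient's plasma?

The read fraction is 50,000 out of 200,000, or 25%. It represents the plasma fraction provided that enough genomes were sampled and both versions passed through the assay with similar efficiency.

Reads are copies, so the starting templates set your precision. Here, 1 mL supplies about 100,000 genomes, or 50,000 per amplicon before losses. If roughly 2–10% survive extraction and yield full-length cDNA, you still sample 1,000–5,000 molecules, giving a 95% sampling margin of roughly one to three percentage points. You would need to fall to around a hundred templates for the estimate to become seriously unstable. That could happen near your 1,000 copies/mL entry limit, but is unlikely in this specimen.

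The clonal control differs from plasma in being a single sequence, so it cannot show whether losses cancel between variants. Extraction, shearing and ligation should be nearly indifferent to one internal substitution. Amplification could be unequal if the substitution were linked to a primer-site mismatch, but turning a true 10% into 25% would take a threefold advantage. Nothing here suggests that linkage, and a mismatch doesn't compound over all 40 cycles, because the products acquire the primer's sequence.

If the control is DNA, it also skips reverse transcription, so its 0.1% may understate the sample's background. Even ten times that error would contribute only about one percentage point, against a signal 250 times the measured control.

Report the variant at about 25% of plasma viral RNA, giving the 50,000 of 200,000 reads, the viral load and the 0.1% control background alongside it. No background correction is needed at that precision. Avoid decimal places or a confidence interval calculated from read depth, since the reads are not independent genomes.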